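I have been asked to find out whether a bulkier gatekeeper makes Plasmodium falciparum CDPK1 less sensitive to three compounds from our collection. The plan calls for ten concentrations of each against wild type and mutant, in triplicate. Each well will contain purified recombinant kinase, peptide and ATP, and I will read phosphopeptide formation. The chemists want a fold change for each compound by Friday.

Gatekeeper comparisons can mislead when the readout is parasite growth, since a resistant but weakened kinase can sit in cells that show no resistance at all. My wells hold purified protein, though, and the question concerns only that protein. An ordinary IC50 comparison answers it directly. I will use matched assay conditions, express each enzyme's rates relative to its own vehicle control and fit the curves. Then I will divide mutant IC50 by wild-type IC50 and send the chemists the three ratios.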